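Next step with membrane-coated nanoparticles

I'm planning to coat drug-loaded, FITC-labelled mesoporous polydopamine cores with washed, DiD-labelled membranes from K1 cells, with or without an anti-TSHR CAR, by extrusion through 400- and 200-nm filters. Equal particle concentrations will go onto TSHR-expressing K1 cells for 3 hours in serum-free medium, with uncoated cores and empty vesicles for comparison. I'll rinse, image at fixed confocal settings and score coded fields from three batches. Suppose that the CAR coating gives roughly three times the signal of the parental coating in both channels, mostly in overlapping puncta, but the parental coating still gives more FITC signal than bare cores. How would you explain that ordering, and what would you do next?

The telling detail is that the core and membrane labels both rise about threefold and sit in the same puncta. DiD is lipophilic and can pass into cell membranes, so its signal alone might reflect dye transfer. However, transfer would not bring FITC-labelled cores with it, and both coatings were labelled and washed alike. The comparison with bare cores also rests entirely on FITC. Dye transfer therefore does not explain the ordering, and the cells appear to be taking up or binding cores and coats together.

The parental coating probably beats bare cores through homotypic adhesion. K1 membranes carry adhesion proteins that can engage partners on other K1 cells, although the coating's effects on surface charge and dispersion may contribute too. The CAR coating retains those properties and adds recognition of TSHR. The natural reading is that bare cores show background association, the K1 membrane adds to it, and the CAR gives a further threefold gain.

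Next, I would test that receptor dependence directly by comparing the two coatings on matched TSHR-positive and TSHR-negative K1 cells, or by preincubating the particles with soluble TSHR ectodomain. The CAR signal should fall towards the parental level, while the parental advantage over bare cores should remain. Including an unrelated cell line would show whether that remaining advantage is homotypic.

I would then quantify association by flow cytometry and use z-stacks with surface and lysosomal markers to see how much has entered the cells. Finally, compare viability across matched drug doses for free drug, bare cores and both coated particles, with drug-free particles as controls. Do this in serum-containing medium, using a short exposure followed by washout, to learn whether the extra targeting delivers more killing of TSHR-positive cells.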